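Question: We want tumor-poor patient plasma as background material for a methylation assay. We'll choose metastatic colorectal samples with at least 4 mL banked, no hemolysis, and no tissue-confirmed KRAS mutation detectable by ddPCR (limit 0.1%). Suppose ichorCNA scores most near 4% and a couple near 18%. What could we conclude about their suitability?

Best answer: You'd be certifying a whole sample from one component. Failing to find that component says little about the rest unless it faithfully represents them, and a broader method helps only above its own background.

Here KRAS stands in for all tumor DNA, so trusting it could put tumor-rich plasma in your background pool. The 4% cluster is a separate matter. For unknown reasons, ichorCNA plateaus around there in some labs, though elsewhere it falls to zero, even with tumor DNA present.

A negative ddPCR doesn't cap tumor fraction, so you couldn't certify any of them yet. Find your floor by running healthy plasma excluded from the reference panel and patient plasma independently known to have low burden. If that floor is about 4%, label the cluster unquantifiable. Keep the 18% samples out of the pool as plausibly tumor-rich, and check their copy number profiles against matched tissue.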